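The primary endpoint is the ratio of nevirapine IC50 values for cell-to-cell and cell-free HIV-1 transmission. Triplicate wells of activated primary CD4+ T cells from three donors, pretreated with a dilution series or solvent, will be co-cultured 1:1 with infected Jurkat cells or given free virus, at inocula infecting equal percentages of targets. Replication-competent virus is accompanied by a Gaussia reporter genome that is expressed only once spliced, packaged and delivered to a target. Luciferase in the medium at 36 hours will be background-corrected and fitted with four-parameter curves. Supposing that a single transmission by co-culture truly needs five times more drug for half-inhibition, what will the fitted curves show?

Let's follow a virion into a pretreated T cell. Nevirapine is already inside, needs no activation and, kept in the medium, is present throughout reverse transcription. If the genome gets through, it integrates and starts producing luciferase after roughly 12 to 24 hours. The unspliced reporter in the Jurkat donors stays silent.

Now we ask whether that cell can pass the reporter on before we sample. It needs both reporter and replication-competent virus, and it starts releasing particles at around 24 hours. The next target then needs its own reverse transcription, integration and expression. By 36 hours, those cells have barely begun secreting, while first-round cells have been filling the medium for many hours. To erode a fivefold difference, later rounds would have to supply a substantial share of the signal, and we expect only a small one.

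We might also worry that one arm is simply more heavily infected, but the inocula are matched, and each curve is scaled to its own solvent control.

So we should see two ordinary sigmoid curves, with the co-culture curve shifted right and an IC50 ratio near five, allowing for donor scatter. The readout essentially reflects the first transmission, and the endpoint stands.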